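When two processes can deliver one result, blocking either may seem to show that it does nothing. A root-protecting bacterium deprived of the first enzyme for an antibiotic can go on protecting plants, probably by completing the compound from a precursor found nearby. Judged by plant health alone, a useful antibiotic would be dismissed. Persistence shows only that the missing step is dispensable in that setting.

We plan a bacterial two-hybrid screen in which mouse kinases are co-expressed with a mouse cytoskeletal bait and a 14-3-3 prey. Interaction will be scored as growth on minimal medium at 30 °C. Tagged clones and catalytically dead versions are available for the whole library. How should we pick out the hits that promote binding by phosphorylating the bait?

The tempting filter is to reject any hit that still grows with a dead kinase. This repeats the reasoning of the early deletion, with catalysis as the missing step and colonies as the healthy plants. The alternative here would be physical: 14-3-3 binds many kinases, so one that also touches the bait could tether the pair. A kinase that both tethers and phosphorylates would be thrown away. Such masking probably occurs in yeast, and is reasonable to suspect in bacteria.

Growth with a dead mutant should therefore leave phosphorylation an open question. There is no later enzyme to delete, so classify hits by measurement in mammalian cells. For each reproducible, prey-dependent hit, express the bait with active kinase, dead kinase or empty vector, and confirm similar expression. Stain immunoprecipitated bait for phosphoprotein and total protein, and pull down bait from equivalent lysates with recombinant prey. Select kinases whose active form reproducibly exceeds both controls in phosphorylation per unit of bait and in the fraction bound.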